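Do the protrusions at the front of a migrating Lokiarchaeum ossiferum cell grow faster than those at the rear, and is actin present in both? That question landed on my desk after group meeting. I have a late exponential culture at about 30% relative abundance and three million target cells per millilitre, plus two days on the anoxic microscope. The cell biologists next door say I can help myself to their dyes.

A fluorescent actin probe binds the very filaments that drive movement, so a labelled cell can show the right location at the wrong speed. With FastAct, I should expect protrusions to advance about half as fast as usual. That is a rough figure from limited data, and I cannot assume it applies equally to front and rear.

The speed question therefore belongs to unlabelled cells. I will record them by DIC, align the frames on the cell body, and calculate length change per unit time from kymographs of leading and trailing protrusions.

The location question needs a stain, and I must read the labels next door carefully. However good their FastAct_X or SiR-actin is in human cells, either would give me next to nothing. Only if the tube holds original SPY650-FastAct will I borrow it, and otherwise I will buy some. A sister aliquot gets a thousandfold dilution of stock and at least three hours sealed anaerobically on plain glass, then a 640 nm frame every 20 seconds. Comparing its speeds with the DIC values will tell me how much I have perturbed each end.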